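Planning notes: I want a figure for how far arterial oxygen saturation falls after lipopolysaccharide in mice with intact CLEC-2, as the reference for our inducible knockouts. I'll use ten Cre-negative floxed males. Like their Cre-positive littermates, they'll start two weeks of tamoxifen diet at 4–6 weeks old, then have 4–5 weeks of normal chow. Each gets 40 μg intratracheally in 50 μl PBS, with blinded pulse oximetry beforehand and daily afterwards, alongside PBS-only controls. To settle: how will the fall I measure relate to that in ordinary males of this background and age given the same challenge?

The main concern is that these mice have had tamoxifen, which can modify inflammation, whereas ordinary males have not. A typical diet supplies roughly 40–80 mg/kg daily. Tamoxifen and its active metabolites have half-lives in mice of roughly hours to a day. Even allowing two days for slow release from fat, 28–35 days of normal chow provides 14–17 half-lives, leaving less than a ten-thousandth of the starting level. Meaningful drug activity would require much slower clearance than that.

Cellular effects could outlast the drug. However, circulating neutrophils turn over within about a day, monocytes within a few days and platelets in about five, so the cells entering the injured lung will have formed well after treatment. Alveolar macrophages live longer, and exposure around puberty can leave reproductive effects. To matter here, such changes would have to shift the saturation fall by several points, beyond the usual scatter from instillation and oximetry. There is little reason to expect that against a stimulus as strong as 40 μg of lipopolysaccharide.

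Tamoxifen diet also suppresses feeding and growth, which could raise the effective dose of a fixed challenge. Most of the weight deficit should recover during washout. Even a remaining 5–10% deficit would only move the dose from roughly 1.6 mg/kg in a 25 g mouse to 1.7–1.8 mg/kg, which is unlikely to alter the response appreciably.

The measured fall should therefore be about the same in size and timing as in ordinary males of this background at 10–13 weeks old, since the floxed allele without Cre should function normally. Each animal's change from baseline, compared with the PBS controls, is a reasonable figure for mice with intact CLEC-2. It is also the right reference for the knockouts, which share the same tamoxifen history.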